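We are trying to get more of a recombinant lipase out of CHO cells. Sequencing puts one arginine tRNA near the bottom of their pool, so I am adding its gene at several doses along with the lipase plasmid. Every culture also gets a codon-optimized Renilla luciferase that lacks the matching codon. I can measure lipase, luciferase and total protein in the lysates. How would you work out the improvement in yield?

Normally you would divide lipase by Renilla, but any rise in Renilla would shrink your apparent gain. Lacking the codon does not prove it neutral: tRNA-Thr(UGU) can increase optimized GFP in HEK293 cells with almost no matching codons. Whether your pairing does likewise is unknown, so run the doses on Renilla without lipase too. Express each protein per milligram of total protein, divide by its value without added tRNA, and average independent transfections. Report both responses, and normalize to Renilla only if it holds steady at every dose.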